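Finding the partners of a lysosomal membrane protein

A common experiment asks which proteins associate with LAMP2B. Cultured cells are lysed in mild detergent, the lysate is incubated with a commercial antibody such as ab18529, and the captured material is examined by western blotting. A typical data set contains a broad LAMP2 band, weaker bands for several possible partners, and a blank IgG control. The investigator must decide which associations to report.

The antibody is directed at a short cytosolic tail that resembles the tail of LAMP2A. In fact, ab18529 can precipitate considerable LAMP2A, along with its associated proteins CD63 and Alix. Weak partners may therefore belong to the wrong isoform. IgG reveals only background sticking, and a pan-LAMP2 blot cannot separate isoforms that migrate together.

Assignment proceeds in three stages.

1. Probe the eluate with the LAMP2A antibody ab18528, running an anti-LAMP2A precipitate alongside it. A LAMP2A band marks the preparation as mixed.
2. If it is mixed, repeat the precipitation in cells disrupted at exon 9A. Verify that their lysate still contains LAMP2B and the proposed partner.
3. Credit LAMP2B only when recovery survives the removal of LAMP2A and fails upon removal of LAMP2B. A partner lost with LAMP2A depends on that isoform.

Support for this cross-reaction is qualitative and limited to one human cell line, so each antibody lot needs checking. The knockout stages are reasoned precautions that have not been formally validated. Conclusions about total LAMP2 do not require them.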